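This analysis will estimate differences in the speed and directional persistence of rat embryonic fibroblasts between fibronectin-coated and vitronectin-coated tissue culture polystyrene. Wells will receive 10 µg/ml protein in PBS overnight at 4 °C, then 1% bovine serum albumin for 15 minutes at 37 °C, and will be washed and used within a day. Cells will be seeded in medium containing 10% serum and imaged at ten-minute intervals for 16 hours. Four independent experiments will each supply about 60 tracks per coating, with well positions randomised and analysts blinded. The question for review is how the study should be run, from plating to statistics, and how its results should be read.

Medium with 10% serum supplies its own vitronectin and fibronectin, and fibroblasts deposit more fibronectin over 16 hours. However, overnight coating and blocking occupy most binding sites first, and both groups share the medium, so later additions are more likely to narrow a difference than create one. The comparison therefore stands for these coatings in serum, although a null result would not make the pure proteins equivalent.

Cells will be plated sparsely from one suspension and tracked after a fixed spreading period. Speed and persistence, calculated over equal durations, will be averaged per coating within each experiment. We will report mean paired differences with 95% confidence intervals, using the four experiments as replicates.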